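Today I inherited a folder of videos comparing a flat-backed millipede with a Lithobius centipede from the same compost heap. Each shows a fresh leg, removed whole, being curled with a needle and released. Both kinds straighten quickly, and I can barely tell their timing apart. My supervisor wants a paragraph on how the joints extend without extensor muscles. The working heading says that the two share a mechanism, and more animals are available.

These movements come from work done by the needle, which could load a membrane or pressurize hemolymph. Taking away the trunk does not settle which, since a tight coxa at the leg's base may hold the fluid in. Matching speeds could thus hide different mechanisms.

I need fresh, relaxed legs from both species in buffered saline. After examining the coxal openings, I will film similar bends before and after trimming away the coxa. A jump from well under a second to several seconds would implicate internal pressure. Then comes the clearest test for a spring, which is a lone joint with its neighboring segments severed halfway and left unsealed. If that opens rapidly, I will cut the ventral membrane, keeping the dorsal hinge intact, to see whether it is responsible.

I suspect fluid in the millipede and membrane in the centipede, though support is slim and my cuts could mislead me. Torque measurements at controlled pressures would check that. Meanwhile, the heading can claim only passive extension independent of trunk pressure.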